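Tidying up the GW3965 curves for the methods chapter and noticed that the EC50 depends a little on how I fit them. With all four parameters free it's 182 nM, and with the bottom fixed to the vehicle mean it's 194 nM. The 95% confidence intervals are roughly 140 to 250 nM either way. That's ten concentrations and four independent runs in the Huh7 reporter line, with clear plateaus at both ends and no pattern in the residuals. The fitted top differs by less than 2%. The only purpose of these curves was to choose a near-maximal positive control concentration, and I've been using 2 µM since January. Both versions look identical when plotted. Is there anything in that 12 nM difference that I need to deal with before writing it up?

No, there's nothing to deal with. A 12 nM shift is about 7%, well inside the confidence intervals, and is normal when you constrain a parameter. Your 2 µM is about ten times either EC50, so it stands as a near-maximal positive control.

I'd report the free fit, since your data define both plateaus. You could write: "GW3965 responses in Huh7 reporter cells (ten concentrations, four independent experiments) were fitted with an unconstrained four-parameter logistic model, giving an EC50 of 182 nM (95% CI approximately 140 to 250 nM). A concentration of 2 µM was used as the near-maximal positive control." Just put in the exact interval from that fit.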